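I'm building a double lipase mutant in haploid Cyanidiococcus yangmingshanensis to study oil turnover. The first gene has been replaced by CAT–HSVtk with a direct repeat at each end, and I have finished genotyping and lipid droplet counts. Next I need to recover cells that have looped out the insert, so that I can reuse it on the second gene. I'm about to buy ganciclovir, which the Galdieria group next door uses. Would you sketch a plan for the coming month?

Change your order to 5-fluoro-2′-deoxyuridine (5-FdU). Your neighbours' ganciclovir suits Galdieria, but CAT–HSVtk Cyanidiococcus largely grows through it and can overwhelm the occasional loop-out. Culture your mutant in acidic liquid medium with 10 µg/mL 5-FdU, leaving out chloramphenicol. Include wild type and no-drug flasks, as this recipe has been established in only one background. The first week should kill most mutant cells while sparing wild type. Hold on to that seemingly lifeless culture for outgrowth at about three weeks. Then isolate clones and confirm both excision by PCR and loss of chloramphenicol resistance.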